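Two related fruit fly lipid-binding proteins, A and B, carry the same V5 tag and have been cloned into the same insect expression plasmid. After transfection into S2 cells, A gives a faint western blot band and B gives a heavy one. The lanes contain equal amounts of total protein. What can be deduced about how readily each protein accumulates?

Most people would divide A's signal by B's, expecting the plasmid's contribution to cancel. Write each signal as P × V, the protein's own contribution times the vector's effect on that coding sequence. Then R = (P_A/P_B) × (V_A/V_B). Cancellation requires V_A = V_B, which sharing a plasmid does not guarantee. The second factor could explain the whole gap.

So, before blaming A, remeasure both in a vector with a different 5′ untranslated region, keeping tags and Kozak sequences unchanged. Since P_A/P_B is fixed, a reproducible change in R shows that the gap depends on the vector.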